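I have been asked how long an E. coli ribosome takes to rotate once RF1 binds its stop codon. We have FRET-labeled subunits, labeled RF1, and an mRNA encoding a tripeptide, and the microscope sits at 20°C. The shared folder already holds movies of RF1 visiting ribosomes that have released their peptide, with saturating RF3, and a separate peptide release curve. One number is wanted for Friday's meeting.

Adding the release time to those movies' dwell times would give a few seconds, about tenfold too short. Ribosomes terminating for the first time pass through a slow activation step before rotating, and ribosomes rebinding RF1 skip it. Peptide release is too fast to explain it, and RF3 cannot remove it.

I will start with ribosomes still carrying peptidyl-tRNA and time first RF1 binding to rotation, keeping later bindings separate. I should expect about 30 s, against roughly 1 s at 30°C, so I need a steady temperature, six-minute movies, and dyes lasting around 300 s.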